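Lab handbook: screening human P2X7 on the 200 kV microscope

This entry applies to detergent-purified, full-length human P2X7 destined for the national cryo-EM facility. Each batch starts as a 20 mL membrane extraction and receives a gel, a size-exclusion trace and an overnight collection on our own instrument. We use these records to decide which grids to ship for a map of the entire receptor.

1. Extract with 40 mM dodecyl maltoside (DDM) and 17 mM cholesteryl hemisuccinate (CHS). This step matters most, because the 8 mM CHS used for rodent P2X7 can leave the human cytoplasmic domains unresolved.
2. Weigh 408 mg DDM and 207 mg CHS Tris salt per batch, and sonicate the stock until no solid remains. Common 5:1 and 10:1 premixes fall well short on sterol.
3. Keep the column buffers as for mouse P2X7, since the additional CHS is supplied during extraction.
4. Classify the overnight data in 3D, even if the overall map looks good. Extracellular and transmembrane domains reconstruct despite a sterol shortage, so they cannot qualify a batch.
5. Log the percentage of receptor particles with cytoplasmic density. Our 17 mM is a working figure without a known minimum or optimum, and this percentage lets us compare preparations.
6. If many particles lack that density, inspect the gel for cleavage. If the protein is intact, review the CHS and prepare a new batch before shipping, because a better microscope will not correct the extraction.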